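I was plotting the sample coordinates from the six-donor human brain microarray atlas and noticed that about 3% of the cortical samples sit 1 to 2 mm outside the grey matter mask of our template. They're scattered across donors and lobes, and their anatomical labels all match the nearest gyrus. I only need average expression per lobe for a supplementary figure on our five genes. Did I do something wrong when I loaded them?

No, that sounds normal. Offsets of 1 to 2 mm are expected when postmortem brains are registered to a template, and the scatter across donors and matching labels are reassuring. A loading error would usually produce a systematic shift or mismatched labels.

For your figure:

- Keep those samples and assign lobes from their anatomical labels, so the mask doesn't matter.
- Normalise each gene within donor, average by lobe within each donor, then average across donors so that heavily sampled brains don't dominate.
- Show the donors as individual points. Only two have right hemisphere samples, so either use the left alone or state that you pooled both.

A line in the legend saying that lobes were assigned from the atlas annotations is all you need.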